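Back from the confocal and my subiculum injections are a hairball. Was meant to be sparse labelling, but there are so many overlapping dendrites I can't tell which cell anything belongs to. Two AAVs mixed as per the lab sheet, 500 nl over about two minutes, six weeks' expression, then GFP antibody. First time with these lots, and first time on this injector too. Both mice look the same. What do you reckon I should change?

Dilute the recombinase virus much further, assuming yours is the usual driver plus reporter pair. My bet is that the new lot is more potent than the one the sheet was written for. Try another 10-, 100- and 1,000-fold, leaving the reporter concentration alone so the cells stay bright. Compare the lot titres and check that the sheet's dilution step wasn't missed. If these are Flp-based Supernova vectors, also check which region the sheet was meant for. Cell types differ in how readily they switch on, so a cortical or cerebellar recipe could supply far too much driver. CA1's driver:reporter ratio of about 1:10,000 to 1:1,000 is a reasonable guess for subiculum, but confirm it in the pilot.

Your injection is also large and fast for the subiculum. I'd use 100 nl at about 50 nl per minute, then wait five to ten minutes before withdrawing. Check the new injector by expelling a drop into oil and measuring it (100 nl is about 0.58 mm across), since a wrong syringe setting would affect both mice equally.

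Include one reporter-only site in the pilot. If that is crowded too, the reporter is leaking or already recombined, and you need less of it or another lot. Harvest at three to four weeks, as labelled cells can accumulate with time.

Before injecting anything, look at an unstained section if you have one. A few bright cells under native fluorescence would mean the antibody is bringing up weak expressers, and you may be able to trace without it. Otherwise, try the edges of the injections, where these two brains may still have isolated cells.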